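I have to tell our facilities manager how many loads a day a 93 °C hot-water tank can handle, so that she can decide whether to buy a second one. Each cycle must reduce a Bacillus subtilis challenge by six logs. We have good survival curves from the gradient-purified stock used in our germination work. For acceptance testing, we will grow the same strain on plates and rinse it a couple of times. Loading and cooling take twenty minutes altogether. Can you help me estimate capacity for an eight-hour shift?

Your capacity depends on a hold time you have not yet measured. Rinsed spores die more slowly in wet heat than gradient-purified ones, and growth on plates widens the gap. Your existing curves would therefore probably overstate throughput. Purely as arithmetic, if the time per tenfold kill, D, were 1.5 times your assumption, a six-log cycle would deliver four. There is no general multiplier, and agreement in core water, calcium dipicolinate or germination would not justify reusing the curves.

1. Make the challenge exactly as you will for acceptance testing. This matters most. Write down the growth format, washes, and any sonication, gradient or preheating.

2. Inspect it for debris, clumps, vegetative cells and germinated spores. Pellet a suspension at OD600 50 and estimate supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washing and under 0.01 after a gradient. These figures describe cleanliness but cannot predict killing.

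3. If purity might vary, divide at least two independent harvests into crude and purified portions, matching counts, cold storage and preheating.

4. Follow survival at 93 °C in the process liquid. Plot log10(survivors/starting count) against time and read the time to −6. Use 6 × D, with D = −1/slope, only if the whole range is straight.

5. Take the slowest relevant preparation and add the load's heating lag and a margin for batch variation.

6. Confirm the cycle with that preparation at the coldest point, loading enough spores to detect six logs of killing. Remeasure if cleanup changes.

Loads per shift then equal 480/(20 + total heating minutes from step 5), rounded down.

Evidence for the purity effect comes from few strains, mostly in dense aqueous suspensions at 90–93 °C, so get your own curves before she decides on the purchase.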